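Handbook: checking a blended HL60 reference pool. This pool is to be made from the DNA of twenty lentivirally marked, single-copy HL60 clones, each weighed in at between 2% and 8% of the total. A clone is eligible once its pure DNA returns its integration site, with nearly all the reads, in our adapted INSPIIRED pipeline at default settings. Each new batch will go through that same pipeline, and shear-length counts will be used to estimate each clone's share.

A clone is measured well only if its reads survive filtering and its count keeps up with its size. In HL60, the 95% identity cutoff can nearly erase an occasional site, and shear lengths can undercount clones at 50–75%.

1. Keep the 95% cutoff, because every site in this pool has already passed it.
2. Count shear lengths, because no clone exceeds 8%, and at 1–10% they usually beat unique molecular identifiers.
3. Compare the estimates with the weighed shares and record the batch as usual.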